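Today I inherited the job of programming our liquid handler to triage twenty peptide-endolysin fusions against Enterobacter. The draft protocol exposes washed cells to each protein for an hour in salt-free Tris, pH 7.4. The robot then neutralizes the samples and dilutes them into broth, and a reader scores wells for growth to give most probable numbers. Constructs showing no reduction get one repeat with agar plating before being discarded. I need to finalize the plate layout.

The exposure plate matters most here. Whether I count positive wells or colonies, the killing happens earlier, in Tris at 7.4. That solution can conceal several logs of activity that would appear in HEPES at the same pH or in Tris at 8.0. The agar repeat would simply inherit the miss.

I will therefore give each fusion four exposure conditions: 20 mM Tris and 20 mM HEPES, both at pH 7.4 and 8.0, measured at 37°C. Twenty proteins occupy eighty wells, leaving sixteen for storage-buffer controls, four per condition. Starting from about a million cells per mL, the robot will withdraw and neutralize samples at 0, 1, 3, 6 and 12 hours.

My score will be log10(control MPN/treated MPN), where MPN is the most probable number, paired by condition and time. Series without growth are reported at the detection limit, and control death invalidates a condition.

There is too little evidence to standardize on HEPES, so all four conditions stay. Only constructs negative throughout get discarded. Hits need three independent cultures and a separate application test.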